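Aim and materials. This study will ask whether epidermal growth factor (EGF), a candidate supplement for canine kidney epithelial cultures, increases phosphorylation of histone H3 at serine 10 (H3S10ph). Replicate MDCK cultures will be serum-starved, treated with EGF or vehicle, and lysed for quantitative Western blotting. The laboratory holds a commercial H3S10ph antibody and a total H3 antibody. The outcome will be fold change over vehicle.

Rationale. Every lysate will be probed for both H3S10ph and the dual mark H3K9me2S10ph. In serum-starved human IMR90 fibroblasts, the detectable rise after 30 minutes of EGF occurs on tails also dimethylated at lysine 9. This modification prevents binding of at least one conventional antibody, Active Motif 39253, which can therefore miss the response entirely. Whether the dual mark dominates outside starved IMR90 cells is not established, and results differ between laboratories, so we will make the comparison in our own MDCK cultures.

Step 1. We will obtain a dual-mark antibody, such as Millipore 05-1354. It does not recognize S10ph alone, so the existing antibody will remain in use.

Step 2. We will confirm the specificity of both on nitrocellulose carrying 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides. Ordinary positive controls and phosphatase tests cannot replace this step, because they do not reveal phosphorylated forms that an antibody overlooks.

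Step 3. We will start from conditions that work in IMR90 cells, namely about 24 hours without serum followed by 30 minutes of 750 pM EGF or vehicle.

Step 4. We will verify that cell cycle profiles match between groups, since mitotic cells can account for most of the signal.

Step 5. The same replicate vehicle and EGF lysates will be blotted with each antibody.

Step 6. Each band will be divided by its total H3 signal, and that ratio by the mean vehicle ratio for the same mark. Raw intensities from different antibodies are not comparable and will not be set against each other.

Interpretation. An increase with the conventional antibody will show that it detects a response under these conditions. A flat conventional blot alone will not count as evidence of unchanged phosphorylation. If only the dual mark increases, we will conclude that the conventional probe misses the response and report EGF as inducing H3K9me2S10ph.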